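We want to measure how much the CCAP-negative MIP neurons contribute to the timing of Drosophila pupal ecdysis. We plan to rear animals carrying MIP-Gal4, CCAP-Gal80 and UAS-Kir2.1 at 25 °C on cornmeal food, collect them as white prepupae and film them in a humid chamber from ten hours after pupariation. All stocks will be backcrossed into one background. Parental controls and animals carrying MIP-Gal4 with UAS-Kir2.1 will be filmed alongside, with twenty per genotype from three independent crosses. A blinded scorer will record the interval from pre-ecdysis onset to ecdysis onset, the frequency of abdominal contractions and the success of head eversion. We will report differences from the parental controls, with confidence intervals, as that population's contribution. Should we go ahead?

The timing should work. At 25 °C, head eversion comes about twelve hours after pupariation, so filming from ten hours ought to catch pre-ecdysis onset. Backcrossing, parental controls and blinding cover background, insertion effects and scoring bias. Twenty animals per genotype could miss a subtle shift, but the confidence intervals will show how large an effect remains possible.

Could Kir2.1 kill the animals at earlier molts and leave us filming unusual survivors? That seems a greater risk without Gal80, where CCAP neurons are also silenced, and a serious shortage would be evident at collection. Developmental compensation is harder to exclude, although making the silencing conditional would add temperature shifts that themselves alter ecdysis timing. We can reasonably accept that we are measuring the effect of chronic silencing.

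The subtraction is less secure. We are assuming that CCAP-Gal80 blocks Gal4 in every cell where MIP and CCAP overlap. It may well do so, but those cells belong to the network that drives ecdysis, so residual Kir2.1 in a few could produce exactly the defects we would attribute to the CCAP-negative population. The parental controls cannot reveal this, since neither drives Kir2.1. Nor would the animals without Gal80 settle it, because a milder phenotype with Gal80 fits both partial suppression and a real contribution from each population. We need to see where the channel is expressed.

We should go ahead, after staining about six nervous systems each from the Kir2.1 genotypes with and without Gal80, at ten hours after pupariation. We will label CCAP and the GFP tag on Kir2.1, using a UAS-GFP reporter if our channel is untagged. If Gal80 removes GFP from the CCAP cells while sparing the other MIP neurons, we film as planned. If signal persists, we need stronger suppression before assigning any difference to that population.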